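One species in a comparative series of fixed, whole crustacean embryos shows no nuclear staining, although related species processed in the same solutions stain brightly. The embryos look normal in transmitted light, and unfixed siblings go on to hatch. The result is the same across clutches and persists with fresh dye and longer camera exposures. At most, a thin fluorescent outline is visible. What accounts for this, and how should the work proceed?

The likeliest explanation is that this species has an egg envelope or embryonic cuticle that the dye cannot cross. The outline is probably dye bound to that surface, or its autofluorescence. Hatching siblings show that the embryos are healthy, and the bright relatives clear the reagents and microscope.

To check, puncture or halve a few fixed embryos and stain them beside intact ones in 1 µg/ml DAPI for 30 minutes, including a species that works.

- If nuclei light up, starting near the opening, the barrier is confirmed. Peel the envelopes with fine forceps or tungsten needles, which is easiest in a silicone-lined dish. Older embryos may also need their cuticle nicked or a few seconds of bath sonication.
- If the interior is soft or the nuclei look smeared, the fixative was excluded too. Start with live embryos, open them in 4% formaldehyde in PBS (or filtered seawater for marine species), and fix for 30 to 60 minutes from opening. A normal appearance in transmitted light does not guarantee good fixation.
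- If opened, well-preserved embryos stay dark, yolk or pigment may be obscuring the nuclei, though this is less likely. Try a far-red dye such as TO-PRO-3 and clear in 70% glycerol.

For numbers too large to peel, test about 1% sodium hypochlorite on live eggs for one to five minutes, watching under the dissecting microscope. Rinse thoroughly, then shake in equal volumes of heptane and fixative for 20 to 30 minutes. Bleach attacks the outer coat, while heptane helps fixative cross waxy layers. Extra detergent alone seldom opens such envelopes. If nothing works on whole embryos, sections bypass the barrier altogether.

Once you have a method, run one of the cooperative species through it as well, so that shrinkage or damage from preparation is not mistaken for a species difference.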